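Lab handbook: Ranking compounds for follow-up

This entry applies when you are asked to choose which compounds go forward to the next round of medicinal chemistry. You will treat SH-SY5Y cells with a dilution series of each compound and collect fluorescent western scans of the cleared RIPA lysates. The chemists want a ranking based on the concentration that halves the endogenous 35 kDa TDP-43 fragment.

1. Start with Abcam ab57105. It detects this faint band, which Proteintech 10782-2-AP does not reliably show, although both detect full-length protein. Missing it can make active compounds look inactive.
2. Compare both antibodies on duplicate vehicle, treated and TDP-43 knockdown lanes, viewed overexposed, because evidence is limited and labs' results disagree.
3. Require a band that falls with knockdown and would remain measurable when halved, since the ranking depends on that range.
4. Rank from unsaturated data using an antibody that passes. If neither passes, record "undetected", never "absent", and withhold the ranking.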